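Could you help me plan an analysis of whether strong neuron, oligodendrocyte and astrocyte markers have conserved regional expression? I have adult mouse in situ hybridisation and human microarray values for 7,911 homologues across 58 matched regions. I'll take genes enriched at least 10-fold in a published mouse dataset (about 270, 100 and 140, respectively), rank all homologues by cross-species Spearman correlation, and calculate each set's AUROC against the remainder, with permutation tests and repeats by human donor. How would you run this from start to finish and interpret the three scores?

The analysis starts with a fixed table of one-to-one homologues and matched regions. Collapse probes and image series by a rule independent of cross-species agreement, normalise within each human donor, and average samples within regions before averaging donors. Calculate each gene's Spearman correlation across the 58 regions, rank the genes, and compute each AUROC using only markers present among the 7,911, reporting how many remain.

One concern is that strong markers are well measured, whereas weakly expressed or regionally flat genes correlate poorly because of noise. This could explain a modest advantage, such as 0.55, but is less likely to explain a large one. A second comparison against genes matched for expression and regional variance shows how much it contributes.

Markers also covary, so 100 oligodendrocyte genes do not represent 100 independent patterns. Shuffling gene labels gives a null standard deviation of roughly 0.02 to 0.03, which understates the variation among coexpressed sets. This matters for borderline scores and small differences between classes, but does not change the AUROCs themselves. Defining markers in mouse is not circular, since selection used cell-type enrichment without reference to human regional agreement.

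The plan is sound. Run about 10,000 label permutations, correct for three tests, add the matched comparison, and repeat by donor using the regions each provides. Report median correlations alongside the AUROCs, and check that omitting a major division such as cerebellum preserves the result. Each score is the probability that a random marker is better conserved than a random remaining gene, so 0.5 means typical conservation and 0.7 means the marker wins 70% of comparisons. Scores above 0.5 are likely, particularly for oligodendrocytes, whose markers jointly track myelination, while neuronal and astrocyte markers are more regionally diverse. High scores most plausibly reflect conserved cell composition, without establishing conserved regulation within cells.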